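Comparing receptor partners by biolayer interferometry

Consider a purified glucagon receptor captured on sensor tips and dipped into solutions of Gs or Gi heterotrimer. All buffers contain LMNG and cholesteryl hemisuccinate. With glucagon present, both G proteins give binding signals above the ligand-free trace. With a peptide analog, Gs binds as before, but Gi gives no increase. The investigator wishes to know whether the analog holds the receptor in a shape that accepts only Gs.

Answering this requires a second set of traces with the receptor in lipid. Detergent can eliminate one pairing of ligand and G protein while preserving the rest, so good Gs binding does not validate the flat Gi trace. Fresh tips and additional preparations would all share the micelle environment.

Reconstitute part of the batch into nanodiscs, capture these on the tips, and use detergent-free buffer. Work well below the temperature at which half of ligand binding is lost in 30 minutes. Measure both heterotrimers without ligand and with each peptide at saturation, subtracting empty-disc references. Compare each signal with the ligand-free nanodisc signal by Dunnett's test, and confirm that glucagon still recruits Gi.

Recovery of Gi binding with the analog means that the exclusion depended on the surroundings. Continued absence, backed by cellular signaling assays, supports selection by the ligand. How often detergent misleads in this way is unknown. Until the lipid traces exist, report the observation as specific to the named detergent and possibly due to the lack of a bilayer.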